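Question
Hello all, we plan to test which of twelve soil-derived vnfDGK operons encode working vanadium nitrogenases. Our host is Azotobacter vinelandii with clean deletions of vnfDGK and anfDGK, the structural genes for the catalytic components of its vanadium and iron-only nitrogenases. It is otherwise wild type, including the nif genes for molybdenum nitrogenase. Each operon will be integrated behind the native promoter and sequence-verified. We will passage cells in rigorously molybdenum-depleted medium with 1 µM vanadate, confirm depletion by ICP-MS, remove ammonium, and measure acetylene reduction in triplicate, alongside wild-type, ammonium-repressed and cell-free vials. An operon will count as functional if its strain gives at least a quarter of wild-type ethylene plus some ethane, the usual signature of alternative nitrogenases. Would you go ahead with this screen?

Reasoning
A positive in this screen is meant to show that the introduced operon makes a working enzyme. The test of that reading is whether a strain carrying a dead operon could also produce ethylene and ethane.

Gas contamination and abiotic chemistry would appear in the cell-free vials. The native vanadium and iron-only enzymes are excluded by the deletions. The remaining candidate is NifDK, the molybdenum enzyme, whose genes are intact. Ammonium represses it too, so the repressed vials cannot identify the source of activity.

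Molybdenum depletion seems at first to dispose of this candidate. Azotobacter scavenges traces very efficiently, but ICP-MS limits that concern, and ordinary molybdenum nitrogenase makes almost no ethane. However, removing the metal does not necessarily remove the protein. The host retains the machinery for making the iron-vanadium cofactor, is supplied with vanadate, and has lost that cofactor's normal destination. From general knowledge of nitrogenases, NifDK can accept alternative cofactors, and the resulting hybrids can reduce acetylene to ethylene with some ethane. Ethane therefore does not establish which structural proteins are responsible.

Would the quarter-of-wild-type threshold exclude a hybrid? It might, since hybrids tend to be weak and nif expression may be low without molybdenum. But the wild type in this medium relies on vanadium nitrogenase, itself a modest acetylene reducer, and a nitrogen-starved strain with a dead operon may express nif more strongly than the wild type does. The size of the background is uncertain, and none of the listed controls measures it. Simply subtracting the parent's activity would also be unreliable, because introduced proteins could compete for cofactor and change that background from strain to strain.

False positives are thus a credible risk, and it is much cheaper to remove their source once than to rebuild twelve strains. The screen should not proceed in the present host. Delete nifDK cleanly, preserving the shared cofactor assembly genes, and run that triple-deletion host without an insert alongside the twelve operons. Activity meeting the criterion above that blank can then be attributed to the operon with good confidence.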